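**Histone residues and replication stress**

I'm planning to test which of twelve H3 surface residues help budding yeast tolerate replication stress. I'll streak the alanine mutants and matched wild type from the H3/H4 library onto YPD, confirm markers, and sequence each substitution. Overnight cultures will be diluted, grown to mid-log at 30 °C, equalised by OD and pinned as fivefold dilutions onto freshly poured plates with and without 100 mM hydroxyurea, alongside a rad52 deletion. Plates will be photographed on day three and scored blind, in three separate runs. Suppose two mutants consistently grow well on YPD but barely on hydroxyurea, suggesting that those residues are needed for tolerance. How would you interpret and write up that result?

Poor growth on hydroxyurea could simply reflect a sick strain or a light inoculum, but good growth on YPD from the same dilutions argues against both. Fresh plates and the rad52 deletion cover drug activity. These libraries usually supply H3 and H4 from a single gene pair, which could itself affect tolerance, but the matched wild type shares that arrangement. I therefore believe that the two strains are sensitive.

What I can't yet tell is whether the substitutions are responsible. Each library strain has been through transformation, clonal selection and storage, and histone mutations can themselves disturb chromosome segregation and repair. A stock could carry an extra chromosome or an unrelated checkpoint mutation that matters only under stress. It would still have the right markers and H3 sequence, grow well on YPD, and fail on hydroxyurea in all three runs, because every run descends from that stock. I think the substitution is the likelier cause in each case, but the alternative is plausible enough to undermine a claim about particular residues, and only two strains need checking.

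I also wonder whether alanine lowers histone abundance or alters the induction of ribonucleotide reductase genes. Either would still be a real effect of the substitution, so these possibilities limit claims about mechanism without requiring more experiments. Likewise, continuous exposure measures growth and does not separate arrest from death.

I would make one addition before assigning the effect: rebuild both substitutions in the fresh parental background and repeat the assay on a few independent transformants alongside the matched wild type. Until then, I would write that two library strains carrying these substitutions are sensitive to 100 mM hydroxyurea, with background changes not excluded. If the rebuilt strains agree, I would report with good confidence that the substitutions impair growth under hydroxyurea-induced stress.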